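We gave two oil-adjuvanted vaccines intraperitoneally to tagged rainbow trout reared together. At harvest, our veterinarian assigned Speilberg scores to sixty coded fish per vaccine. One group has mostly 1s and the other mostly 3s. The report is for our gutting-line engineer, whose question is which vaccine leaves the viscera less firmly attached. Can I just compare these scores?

Your engineer is asking about attachment of the viscera, and adhesions are exactly what the Speilberg scale grades. Yes, compare the scores you have.

The scale misleads when low values are taken as evidence of overall safety. Trout can have pigment without adhesions, which the lower grades ignore, and the scale also misses abdominal fluid and microscopic fibrin. Your conclusion depends on none of those, so it needs no additional scoring or histology.

With two groups and an ordinal outcome, use a Mann–Whitney test that allows for ties. Show the number of fish at each grade, along with each group's median, because a few strongly adherent fish may matter more on the line than the typical fish does. Shared rearing and coded scoring already protect you against tank differences and examiner expectations.

If the test supports the pattern you describe, report that the first vaccine left milder adhesions at harvest than the second. That answers the engineer's question directly.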